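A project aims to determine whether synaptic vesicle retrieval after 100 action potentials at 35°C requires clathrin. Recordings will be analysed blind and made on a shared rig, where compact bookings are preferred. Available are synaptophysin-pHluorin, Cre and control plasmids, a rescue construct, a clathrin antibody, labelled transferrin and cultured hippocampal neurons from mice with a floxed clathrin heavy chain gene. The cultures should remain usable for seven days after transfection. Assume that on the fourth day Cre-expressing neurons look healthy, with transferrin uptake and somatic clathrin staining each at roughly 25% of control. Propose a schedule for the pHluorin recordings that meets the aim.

Transferrin uptake and somatic staining at a quarter of control show that Cre is working by day four. They also show that substantial clathrin remains. After the gene is excised, existing protein must decay, and both measurements mainly describe the cell body and dendrites. Clathrin in boutons may turn over more slowly, and a small, repeatedly reused pool might suffice for the retrieval that follows 100 action potentials. Findings differ between laboratories on whether residual clathrin masks a requirement in this way.

A compact session on day four is attractive because the cells are healthy and depletion looks convincing. Yet every control could work, retrieval could be normal, and the conclusion that clathrin is dispensable could still be wrong. Blinding removes scoring bias, and rescue tests the specificity of a defect, but neither makes the absence of a defect informative.

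Waiting addresses this directly. If loss were roughly exponential from transfection, 25% on day four would become about 9% on day seven. That is only a guide, but later recordings should provide a considerably stronger test. Declining health is the opposing risk, although the cultures are expected to last seven days and rescue would help attribute any defect to clathrin loss. Recording daily would consume rig time mostly at the least informative stages.

The recordings should therefore go into one block on days six and seven, weighted towards day seven, with control, Cre and Cre-plus-rescue neurons interleaved at 35°C. Repeat that block across independent cultures. As the one added check, fix the recorded coverslips and measure clathrin in pHluorin-positive boutons, so that depletion is known where and when retrieval was measured.

Slowed retrieval that is restored by rescue would support a requirement for clathrin. Normal retrieval with bouton clathrin near background would support independence under this stimulus. If retrieval is normal but bouton clathrin remains clearly detectable, report only that it tolerates partial depletion, and introduce Cre earlier in the next cultures to lengthen the depletion period.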